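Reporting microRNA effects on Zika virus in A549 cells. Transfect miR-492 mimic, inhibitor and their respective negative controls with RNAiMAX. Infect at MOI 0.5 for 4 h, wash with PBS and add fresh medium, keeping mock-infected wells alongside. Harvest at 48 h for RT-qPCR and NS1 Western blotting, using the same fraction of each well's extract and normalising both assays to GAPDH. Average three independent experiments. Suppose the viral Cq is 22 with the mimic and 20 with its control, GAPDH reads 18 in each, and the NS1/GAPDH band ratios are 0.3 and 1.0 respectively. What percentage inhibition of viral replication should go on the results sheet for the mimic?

Let's start with what we measure. The PCR responds to viral RNA in the extract, and the blot responds to cell-associated NS1. Our ΔCq is 4 with the mimic and 2 with its control, so ΔΔCq is 2. With near-doubling per cycle, that leaves one quarter of the viral RNA.

Could we see this with no antiviral effect at all? A toxic mimic could leave fewer cells to make virus. But we assayed the same fraction of each well, so losing three quarters of the cells would push GAPDH from 18 to about 20. It stays at 18, which argues against both substantial cell loss and a shifted reference.

Could leftover inoculum supply the signal? After washing and 48 hours of growth in permissive A549 cells, it should be a small share, and similar carryover in both wells would slightly understate inhibition. NS1, which is made in infected cells and isn't part of the virion, also falls by nearly the same amount.

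So we put 75% inhibition on the sheet, calculated as (1 − 0.25) × 100 and labelled as intracellular viral RNA at 48 hours relative to the mimic control. We record the 70% reduction in NS1 separately as supporting evidence.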